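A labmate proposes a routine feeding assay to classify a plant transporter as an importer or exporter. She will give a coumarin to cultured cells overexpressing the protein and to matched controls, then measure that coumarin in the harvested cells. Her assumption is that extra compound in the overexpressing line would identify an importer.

She should look for conjugates first. An exporter can raise the free coumarin inside while lowering stored glycosides some fivefold, as happens with NtPDR3 in tobacco cells fed fraxetin.

The better readout is parent plus conjugates, in moles, for cells (C) and medium (M). Given similar recovery, a fall in C/(C + M) with a gain in the medium favours export, and weaker secretion from silenced plants would reinforce that. I would approve the assay once it includes the medium and any conjugates.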